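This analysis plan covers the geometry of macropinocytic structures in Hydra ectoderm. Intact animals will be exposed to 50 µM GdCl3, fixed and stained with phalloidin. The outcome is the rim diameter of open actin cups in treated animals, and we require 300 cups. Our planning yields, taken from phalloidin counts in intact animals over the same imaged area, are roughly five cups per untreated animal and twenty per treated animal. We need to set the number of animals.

Sample size will be based on the treated yield. Dividing 300 cups by twenty cups per animal gives 15 animals, which we will spread evenly over three independent preparations.

A gain in cups can mislead when it is used to predict completed engulfment. Stalled or abortive cups add to the count without producing vesicles, and gadolinium gives no detectable rise in dextran-filled macropinosomes after a 20-minute pulse. A study collecting vesicles would therefore have to budget from the control yield.

Here, the objects being measured are open cups, and the planning yield counts those same objects with the same stain in the same kind of preparation. Each cup supplies a diameter whether or not it would later have closed. The enrichment therefore applies directly, and no dextran pilot is needed.

We will measure every cup with a fully visible rim in the predefined area and confirm the yield in the first batch. Diameters will be summarized with cups nested within animals and animals within preparations, and reported as describing cups in gadolinium-treated tissue.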